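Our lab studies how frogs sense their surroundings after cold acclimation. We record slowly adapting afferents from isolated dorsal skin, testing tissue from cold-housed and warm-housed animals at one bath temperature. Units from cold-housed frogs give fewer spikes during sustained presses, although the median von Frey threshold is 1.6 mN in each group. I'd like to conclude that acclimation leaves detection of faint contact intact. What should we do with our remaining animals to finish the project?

Spend them on remeasuring threshold. Adjacent filaments often differ about twofold, so a substantial loss of sensitivity could leave both medians at 1.6 mN.

Drive a feedback-controlled probe into each unit's most sensitive spot with steadily increasing force, and read the force at the first spike. Pilot 0 to 100 mN over 10 seconds, expecting to slow it considerably for these sensitive units, then fix the rate and tip. Claim an intact threshold only if the group difference's confidence interval rules out a meaningful change. Run filaments too, since the ramp's advantage has only indirect support.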